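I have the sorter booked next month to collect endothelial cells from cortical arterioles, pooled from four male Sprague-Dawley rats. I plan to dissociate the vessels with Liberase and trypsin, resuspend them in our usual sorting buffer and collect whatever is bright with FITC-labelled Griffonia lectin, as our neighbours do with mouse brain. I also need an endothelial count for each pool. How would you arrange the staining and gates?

Sort and count on CD31, because your bright gate may well fill with smooth muscle. After Liberase TM and trypsin, with EDTA in the staining buffer, this lectin labels the muscle cells of rat brain arterioles, a little over half the live cells, and leaves the endothelium dark. Not every lab sees the same thing, so test an aliquot before your booking.

Add 5 µL of lectin-FITC (Sigma L2895) to cells in 500 µL of PBS with 0.5% BSA and 2 mM EDTA. Follow with anti-CD31-PE at 10% v/v in 200 µL. Give each stain 15 minutes at 4 °C and then a wash. Run single-stain controls, gate live singlets, and remove microglia and macrophages with anti-CD11b in another colour.

If the lectin and CD31 populations separate, the lectin-positive one is probably smooth muscle, which you can confirm by sorting some for Acta2 and Myh11 qRT-PCR. Extensive overlap means the lectin does bind your endothelium, while a blank lectin channel calls for a positive control. On the day, collect the CD31-positive, CD11b-negative cells.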